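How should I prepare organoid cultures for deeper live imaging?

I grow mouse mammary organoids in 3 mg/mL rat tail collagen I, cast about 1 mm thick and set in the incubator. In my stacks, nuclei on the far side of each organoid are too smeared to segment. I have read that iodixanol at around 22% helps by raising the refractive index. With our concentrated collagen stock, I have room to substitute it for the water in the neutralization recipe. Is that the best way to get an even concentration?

Keep your original recipe and add iodixanol only after the collagen has set. It inhibits fibril assembly, and even 3% can stop gelation at 37°C, so your substitution would probably leave the organoids sitting in liquid. The collagen regains its ability to gel once iodixanol is removed.

Suspend the organoids in plain medium, mix them into cold neutralized collagen at 1x salt, and incubate for 30–60 minutes, until the gel holds on tilting. Then overlay isotonic medium with 22% w/v iodixanol, which gives an index near 1.37. Change it two or three times, allowing about an hour each, to get your even concentration. Fine-tune using a refractometer and those far-side nuclei, and image in the same solution.

The evidence for inhibition is limited to bovine collagen, and soaking is an inferred workaround, so try your rat tail stock without cells first. Tilt an untreated, a soaked and a premixed gel, because clarity alone says little once indices are matched. Make sure the soaked one survives a whole session, then check organoid viability and outgrowth.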